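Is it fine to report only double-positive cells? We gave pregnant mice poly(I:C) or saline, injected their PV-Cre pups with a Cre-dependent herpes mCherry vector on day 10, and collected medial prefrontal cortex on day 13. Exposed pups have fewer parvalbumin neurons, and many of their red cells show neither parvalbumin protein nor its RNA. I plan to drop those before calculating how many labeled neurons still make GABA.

Best answer: Keep them, because they may be your effect. Neurons can contain working Cre after parvalbumin becomes undetectable, so a fast virus can still label them. Check by staining exposed and saline pups on day 10 for Cre, paired separately with parvalbumin protein and RNA. Calculate the proportion of Cre cells lacking parvalbumin in each pup. If exposure increases it while Cre cell totals stay level, affected neurons were accessible at injection. Score GABA across all red cells, since counting only double-positives could conceal much of the loss.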